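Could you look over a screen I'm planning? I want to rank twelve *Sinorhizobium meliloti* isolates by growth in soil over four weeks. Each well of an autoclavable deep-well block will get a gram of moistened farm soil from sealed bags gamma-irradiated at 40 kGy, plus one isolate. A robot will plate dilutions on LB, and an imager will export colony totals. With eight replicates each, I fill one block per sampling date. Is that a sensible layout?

Give up some replicates to make room for soil that receives only sterile water. A dose that high can still leave living bacteria in soil, and the imager would add any colonies they form to your isolates' totals. Replication cannot remove that overestimate.

Start with a pilot block of rewetted, uninoculated soil, sealed and incubated just as the screen will be. Have the robot plate it on LB on days 0, 14 and 28. Keep those plates a week or longer, even if you normally image sooner.

If colonies turn up, first try autoclaving the soil in the blocks, loosely covered, within a few days before inoculation. Treat every block alike and repeat the pilot, as the extra heat is no guarantee. Alternatively, count on a selective medium that supports all twelve isolates and yields nothing from control soil.

Carry uninoculated wells in every block of the screen itself. When they stay blank on your counting medium, rank the isolates from the exported totals and give the detection limit.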